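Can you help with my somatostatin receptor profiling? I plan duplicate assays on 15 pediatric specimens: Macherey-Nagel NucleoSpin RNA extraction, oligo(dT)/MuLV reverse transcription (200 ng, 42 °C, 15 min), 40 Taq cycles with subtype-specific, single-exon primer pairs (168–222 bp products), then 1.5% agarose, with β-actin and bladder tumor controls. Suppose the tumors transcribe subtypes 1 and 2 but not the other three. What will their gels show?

I'll start with the silica column, which binds DNA as well as RNA. Single-exon primers would give identical products from genomic DNA, and 40 cycles can detect a few copies. However, the standard NucleoSpin RNA protocol includes on-column DNase digestion. Enough DNA would have to survive that and reach each PCR from just 200 ng of RNA, so I would expect an occasional faint band at worst. Could the DNase then destroy the cDNA? It is inactivated and washed away before elution.

Taq can carry bacterial DNA, but that should not match human receptor primers, and nothing suggests amplicon contamination of the water or tubes. A no-RT reaction per specimen and a water blank would check both DNA sources, which β-actin and the bladder control cannot do.

Oligo(dT) and a short reverse transcription favour 3′ ends, which could weaken distant targets, but I doubt that would erase expressed transcripts after 40 cycles. The agarose handles these sizes adequately with each subtype in its own lane.

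With the DNase step performed as supplied, I expect bands of the predicted sizes for subtypes 1 and 2 in both duplicates, no convincing bands for 3, 4 or 5, and β-actin in every specimen.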